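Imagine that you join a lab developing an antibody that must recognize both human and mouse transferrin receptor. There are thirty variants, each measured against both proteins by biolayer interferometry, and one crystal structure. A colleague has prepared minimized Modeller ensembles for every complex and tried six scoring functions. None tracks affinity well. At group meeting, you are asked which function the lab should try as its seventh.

Notice that all six functions were fed by the same builder. If its structures share a flaw, six failures could have a single cause. Surely a close template and minimization protect us? They need not. Nor does averaging, which cancels only the errors that differ between models.

So your next move is to change the builder. Keep the template and minimization, and produce about twenty models per complex, parent included, with Rosetta as well as Modeller. Run the same six functions, each with its own preparation step. Average over models and correlate with RT ln Kd. A score that looked useless may become serviceable, although the evidence is limited and the reason is unsettled.

Look at human and mouse separately before you pool them. A builder can shift all the scores for one antigen, enough even to reverse the overall trend.

You now have twelve pairings of builder and score. Resample the variants to see which differences hold up, and test your favorite on variants you set aside. What you take back to group meeting is a pairing.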